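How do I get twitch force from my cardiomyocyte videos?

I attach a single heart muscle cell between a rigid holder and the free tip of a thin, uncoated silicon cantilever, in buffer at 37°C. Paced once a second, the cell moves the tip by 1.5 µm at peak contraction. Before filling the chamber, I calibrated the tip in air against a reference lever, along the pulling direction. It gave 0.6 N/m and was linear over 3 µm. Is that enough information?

Multiply the calibrated stiffness by the tip displacement. Here, F = 0.6 N/m × 1.5 µm = 0.9 µN above the resting force.

Carrying a dry calibration into buffer does cause trouble with fine printed elastomer beams clamped at both ends. Those made of IP-PDMS can become around six times softer when submerged, possibly because built-in tension relaxes, although that explanation is untested. Such beams need calibrating in liquid.

Your sensor, however, is silicon with a free end. Buffer does not swell or soften it, and there is no second clamp to hold it under tension. Liquid lowers its resonant frequency and adds damping, but leaves the static spring constant essentially unchanged. A twitch is slow compared with the response of such a lever, so 0.6 N/m is the right number.

Track the tip in each frame, subtract its position between beats, and multiply by that constant to get the whole force trace. Then average the peaks over several steady beats for each cell.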